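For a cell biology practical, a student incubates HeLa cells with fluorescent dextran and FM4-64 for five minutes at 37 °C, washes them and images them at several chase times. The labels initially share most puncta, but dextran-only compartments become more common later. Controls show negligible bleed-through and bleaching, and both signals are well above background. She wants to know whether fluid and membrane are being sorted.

Question 1. When can a brief warm pulse give a false impression of sorting through unequal dye arrival, and does that apply here?

It can happen in walled cells, where the wall may slow one dye more than the other and leave early vesicles with one label. Loading both on ice addresses that risk. HeLa cells are animal cells without walls, so her ordinary warm pulse is suitable.

Question 2. How should she quantify the images?

She should identify puncta with consistent thresholds and, for each cell, divide the double-labelled count by the total dextran-positive count. She should then plot that fraction against chase time, showing the variation between independent dishes.

Question 3. What can she conclude?

High initial overlap followed by a decline supports the usual reading that the tracers enter together and are then sorted. Much endocytosed membrane recycles to the surface, where FM4-64 can wash away, while dextran continues towards late endosomes and lysosomes. Given her controls, she can report the pattern as consistent with sorting.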